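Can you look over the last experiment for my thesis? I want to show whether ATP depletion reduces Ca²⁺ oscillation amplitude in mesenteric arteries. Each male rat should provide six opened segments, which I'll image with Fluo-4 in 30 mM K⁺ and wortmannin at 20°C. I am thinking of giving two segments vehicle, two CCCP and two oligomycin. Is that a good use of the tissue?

Keep your three pairs, but add 10 µM MitoTEMPO to one segment in each, and use the inhibitors at 1 µM. Plain duplicates cannot reveal why amplitude falls. Oligomycin raises reactive oxygen species (ROS) in this tissue, and that accounts for at least part of its inhibition. MitoTEMPO, a mitochondrial antioxidant, reduces oligomycin's effect without altering CCCP's, so similar traces conceal different actions. Other groups' experience is not uniform, which is why your thesis needs its own comparison.

Image every segment before and after dosing, on the same clock. Both members of the vehicle pair must still oscillate at the end. Use further tissue to measure total ROS and superoxide, as the latter alone may give false reassurance.

Within each rat, ask whether MitoTEMPO helps more in an inhibitor pair than in the vehicle pair. A partial benefit leaves both ROS and ATP in play. No benefit calls for checking that ROS were contained. Exclude the rescued amplitude from your depletion claim, and quantify ATP wherever amplitude stays depressed.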